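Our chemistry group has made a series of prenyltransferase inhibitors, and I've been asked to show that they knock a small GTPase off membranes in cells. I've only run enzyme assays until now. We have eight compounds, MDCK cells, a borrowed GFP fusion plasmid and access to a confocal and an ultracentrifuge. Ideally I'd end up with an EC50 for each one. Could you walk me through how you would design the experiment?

I'd get the EC50s by confocal imaging in glass-bottom 96-well plates, then confirm the best two or three compounds by fractionation.

First sequence the plasmid to check that GFP is on the N-terminus and the C-terminal prenylation motif is intact. Also match the GTPase to your enzyme. H-Ras suits farnesyltransferase inhibitors, whereas K-Ras and N-Ras can escape through geranylgeranylation. Rap1A suits geranylgeranyltransferase I, and Rabs need the Rab enzyme.

Make a stable, low-expressing pool if you can, since MDCK cells transfect unevenly. Otherwise, add compounds about five hours after transfection. Treat subconfluent cells for 24 hours, extending to 48 if the shift is weak, because already prenylated protein has to turn over. Use ten threefold dilutions from 30 µM, in duplicate wells, with DMSO constant at 0.3% or less. Include vehicle, a reference inhibitor (such as 1 µM tipifarnib for farnesyltransferase) and ideally a mutant with the prenylated cysteine changed to serine, which defines complete displacement. Pilot these controls before running all eight compounds.

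Fix in 4% PFA for 15 minutes, and stain with Hoechst and far-red wheat germ agglutinin without permeabilizing, since detergent can wash out the displaced protein and hide inhibition. Processing affects proteins differently, so image your pilot wells before and after fixing, and run the assay live if they disagree. Image at least 100 cells per well with identical settings, and measure the membrane to cytoplasm GFP ratio in CellProfiler. If outlines are hard to segment, nuclear GFP is often a handy substitute, as the unprenylated fusion tends to enter the nucleus. Normalize to your controls, fit a four-parameter curve and repeat on three separate days. Count nuclei too, and exclude doses that kill cells.

For confirmation, lyse without detergent, clear nuclei at 800 g, and spin at 100,000 g for an hour at 4°C. Blot equal proportions of supernatant and pellet for GFP, transferrin receptor and GAPDH. If imaging gives too little contrast, as it can with Rho proteins held in the cytosol by RhoGDI, blot for unprenylated protein instead, using the HDJ2 mobility shift for farnesyltransferase or unprenylated Rap1A for geranylgeranyltransferase I.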